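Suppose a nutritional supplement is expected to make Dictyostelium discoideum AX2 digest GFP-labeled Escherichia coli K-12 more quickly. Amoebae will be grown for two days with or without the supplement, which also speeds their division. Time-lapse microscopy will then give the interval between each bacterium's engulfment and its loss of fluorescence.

The usual approach is to harvest both flasks together, which leaves their densities unequal and the control's speed unknown. In strain DH1-10 grown to 2–5 × 10⁶ cells/mL, ingested Klebsiella pneumoniae KpGe has a fluorescence half-life around 15 minutes, against the few minutes expected of sparse cultures. Should AX2 digest E. coli more slowly when dense, extra growth could mask the supplement's benefit, while a fast sparse control could leave little room for improvement. First time untreated cells at 7 × 10⁵ and 3 × 10⁶/mL. Choose dense growth only if sparse cells are too fast and dense ones are slower and feed well. Seed both flasks to reach the chosen density together.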